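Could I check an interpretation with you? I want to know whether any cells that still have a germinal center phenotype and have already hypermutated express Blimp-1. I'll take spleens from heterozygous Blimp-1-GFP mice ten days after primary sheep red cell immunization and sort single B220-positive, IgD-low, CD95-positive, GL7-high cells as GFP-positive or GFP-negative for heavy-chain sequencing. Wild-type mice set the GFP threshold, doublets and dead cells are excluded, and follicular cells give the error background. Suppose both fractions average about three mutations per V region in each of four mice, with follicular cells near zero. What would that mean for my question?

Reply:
Your interpretation depends on the mutations being real and on their belonging to cells that really are GFP-positive. The first is well covered. Follicular cells pass through the same amplification and alignment, so polymerase errors or mismatched germline references should inflate their counts too. About three mutations against nearly zero, repeated in four mice, is convincing and reasonable for day ten of a primary response.

The matching averages deserve more thought, because ordinary germinal center cells spilling into the positive gate would produce exactly that pattern. The concrete routes are autofluorescence from large or dying cells, and a mutated B cell stuck to a bright plasma cell. Your wild-type threshold and your dead-cell and doublet exclusions address those routes. An occasional missorted cell would not suffice either, since a few mutated contaminants among unmutated positives would give a much lower average than the negative fraction.

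Extrafollicular plasmablasts are another candidate, as they express Blimp-1 and can briefly retain activation markers. However, they generally carry few mutations, and you are asking about phenotype. A cell that is B220-positive, IgD-low, CD95-positive and GL7-high meets your definition wherever it sat in the spleen and whatever it was about to become.

Finally, GFP is stable and reports transcription from the Blimp-1 locus, so it could outlast expression. In this lineage, though, Blimp-1 usually rises as differentiation proceeds, making recent onset much likelier than leftover signal. The remaining functional allele supports plasma cell formation, so heterozygosity is unlikely to have manufactured the population.

I would read that result, with good confidence, as a yes: some cells that retain a germinal center phenotype and have already hypermutated express Blimp-1, as judged by the reporter. Similar mutation loads fit their arising from the surrounding germinal center pool. Whether they have higher affinity or are committed to becoming plasma cells remains open, but your question requires neither, and the design answers it as it stands.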